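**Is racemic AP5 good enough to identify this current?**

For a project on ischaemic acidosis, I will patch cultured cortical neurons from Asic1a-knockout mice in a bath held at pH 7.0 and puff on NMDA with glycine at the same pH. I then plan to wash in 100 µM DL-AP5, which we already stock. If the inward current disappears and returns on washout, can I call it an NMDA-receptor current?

Such currents arise when NMDA and glycine open NMDA receptors, and they disappear when AP5 competes for the NMDA binding site. Mild acidity complicates the reading in cells carrying ASIC1a, because glutamate, NMDA and the L-isomer in DL-AP5 all enlarge that channel's currents. That is the reason for preferring pure D-AP5 in such cells.

Your neurons lack Asic1a, so they have neither ASIC1a channels nor heteromers containing that subunit to potentiate. Go ahead with 100 µM DL-AP5 and report the reversibly blocked response as an NMDA-receptor current.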